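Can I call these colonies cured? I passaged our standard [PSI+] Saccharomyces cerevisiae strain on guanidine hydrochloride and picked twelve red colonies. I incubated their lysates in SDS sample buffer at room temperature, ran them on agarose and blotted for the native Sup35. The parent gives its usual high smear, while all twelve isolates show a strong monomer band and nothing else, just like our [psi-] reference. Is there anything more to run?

Score them as cured, using the blot you have. An unheated lane can mislead with an uncharacterized prion domain, whose amyloid may enter agarose only after boiling and may never dissolve completely. For such a protein, you would run boiled and unheated aliquots and accept a smear in either. You are probing native S. cerevisiae Sup35, whose polymers are known to migrate without heating and dissolve on boiling. Your parent lane shows that you can detect them, so the missing smear, together with the red color, supports loss of [PSI+].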